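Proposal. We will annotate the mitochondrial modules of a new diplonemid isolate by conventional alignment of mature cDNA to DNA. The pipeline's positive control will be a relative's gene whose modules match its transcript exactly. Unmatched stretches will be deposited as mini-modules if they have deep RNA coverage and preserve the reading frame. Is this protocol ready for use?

Review. Your control represents only one form of the target. Passing it says nothing about variants that lack the feature being recognised, and these will come back negative. In Listeria tracing, a lineage PCR can work on the reference isolate yet miss near-identical isolates lacking the marker gene.

Your marker is close sequence identity. A module end that loses it during RNA maturation will be severed from its module and deposited as a new one. It will still have good coverage and an intact frame.

Please revise before running. Dense A-to-I and C-to-U editing often occupies diplonemid module ends, and a gene unedited in one lineage can be heavily edited in another. At each gap, take a little more than its length from both neighbours' genomic flanks. Continue the alignments, tolerating genomic A against cDNA G and genomic C against cDNA T. Merge convincing extensions into their modules, and list other stretches as unassigned until their source is found.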